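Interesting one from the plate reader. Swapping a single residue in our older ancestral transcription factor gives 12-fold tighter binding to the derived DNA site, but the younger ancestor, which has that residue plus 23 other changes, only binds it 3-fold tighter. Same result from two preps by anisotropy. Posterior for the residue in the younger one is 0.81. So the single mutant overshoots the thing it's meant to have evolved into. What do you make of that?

Most likely the overshoot is real, and some of the other 23 changes weaken binding or dampen that residue's effect. Fourfold is only about 0.8 kcal/mol, which one or two substitutions could easily supply. Your single mutant may never have existed, and selection needn't have maximised affinity anyway. The younger protein may have gained specificity or cooperativity instead.

The most informative next step is to revert the residue in the younger ancestor, then measure all four proteins on both the ancestral and derived sites. If reversion costs about 12-fold on the derived site, the effects are additive and the other changes simply lower affinity. If it costs much less, you have epistasis. Compare the preference between sites too, because a younger protein that binds both more weakly could be just as specific as the single mutant, or more so.

The main artefact to exclude is a lower active fraction in the younger protein, which could easily repeat across two preps. Titrate each protein against DNA at ten or more times the Kd and correct the concentrations from the breakpoint. For the affinity measurements, keep the probe well below the tightest Kd or fit the quadratic binding equation. Competition with unlabelled DNA will show whether the dye contributes.

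Reconstruction error is the other possibility. The 0.81 is reasonable support and can't explain the gap, since both proteins you measured carry that residue. It bears on whether the change happened on this branch, whereas wrong calls among the other 23 could weaken binding. I'd test a younger ancestor with the runner-up residue at every other site where that has a posterior above 0.2, and test the alternative at your site separately. If your tree is sparse, add early-branching descendants and check that the residue stays on this branch before calling it the historical cause, since later independent gains can be reconstructed as one early change.

If the gap survives and you want its cause, add the 23 changes to the single mutant in three or four structural groups, starting near the DNA and any dimer interface. Otherwise, the four-protein comparison is enough to report.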